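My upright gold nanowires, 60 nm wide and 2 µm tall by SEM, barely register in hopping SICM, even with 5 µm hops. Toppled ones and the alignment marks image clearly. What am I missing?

Most likely the wires are standing, but present too little surface end-on to trigger the feedback. Walls parallel to the pipette barely obstruct the current, and a 60 nm tip blocks little unless a comparably small pipette is almost exactly above it, so the probe passes alongside or nudges the wire aside. A toppled wire presents its side. Larger hops won't help, since 5 µm already clears them.

If your rig allows, tilt the pipette and its hopping axis to face the walls. Try θ = 30 to 35° above the substrate on a known array, as the best angle varies. Hops must exceed height/sin θ, so 5 µm still suffices. Expect shadows about 3 µm long, and wires that look like steps until you rotate the data into substrate coordinates.

Otherwise, aim for the tips with an opening of 30 to 50 nm, pixels of 15 to 20 nm over a small field, a slow approach, and the smallest current drop your noise allows, perhaps 0.3 to 0.5%. Use the alignment marks to find a known wire and record approach curves across it. A small dip about 2 µm above the floor means it is there but below your threshold.

The other possibility is that wetting, drying or scanning knocks them over. Compare scanned and unscanned areas by tilted SEM afterwards, using critical point drying so that you don't cause the collapse yourself. Damage confined to scanned areas means collisions, while damage everywhere suggests handling, in which case wet through ethanol and keep the chip submerged.

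Even with tuning, heights may be unreliable, so take them from SEM. If you only need positions, a conformal oxide coating on a spare chip will make the wires wider, stiffer and easier to detect.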